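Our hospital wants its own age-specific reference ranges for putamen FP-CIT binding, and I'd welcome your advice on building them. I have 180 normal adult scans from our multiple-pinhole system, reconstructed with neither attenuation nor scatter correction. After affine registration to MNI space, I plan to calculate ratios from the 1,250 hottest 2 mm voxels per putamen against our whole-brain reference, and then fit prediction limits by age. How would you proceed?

Change the voxel count before fitting anything. Holding it at 1,250 gives smaller heads higher ratios, which broadens your ranges and can hide mild loss in those patients. For each scan, compute DET, the absolute determinant of the 3 × 3 part of the native-to-template affine matrix, in millimeters. Smaller heads should have larger DET. Then average the round(1,250 × DET^0.6) hottest voxels. On your system, this removes about half the head-size trend and lowers normal ratios by around 10%. Fit your age-specific limits to these values, and measure future patients the same way.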